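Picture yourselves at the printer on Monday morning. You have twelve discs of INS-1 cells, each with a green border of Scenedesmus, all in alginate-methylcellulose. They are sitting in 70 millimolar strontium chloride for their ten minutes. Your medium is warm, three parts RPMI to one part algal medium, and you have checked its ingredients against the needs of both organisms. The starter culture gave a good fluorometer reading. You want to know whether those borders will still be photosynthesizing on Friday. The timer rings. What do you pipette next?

Most of you would reach for the warm medium. Your borders would look lovely that afternoon, and by Friday they could be dead. Checking ingredients cannot warn you, because the danger lies in going straight from the strontium into that mixture.

So take off the bath and immediately add enough TRIS-phosphate, the algae's own medium, to cover everything. Use the version with nitrate instead of ammonium, for the sake of your INS-1 cells. Now wait five minutes. Then swap it for your warm medium.

Can you just swirl for half a minute? If you do, expect to lose most of the photosynthetic yield. Give it the full time, and the algae should catch up with those grown in their own medium within four to seven days. And if you are worried about precipitating strontium phosphate, remember that RPMI contains more phosphate than this does.

We don't know why it works, and the evidence rests on a single strain. So leave a few prints unsoaked, keep some algal prints in TRIS-phosphate throughout, and take all three sets to the fluorometer on Tuesday, Friday and next Monday.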